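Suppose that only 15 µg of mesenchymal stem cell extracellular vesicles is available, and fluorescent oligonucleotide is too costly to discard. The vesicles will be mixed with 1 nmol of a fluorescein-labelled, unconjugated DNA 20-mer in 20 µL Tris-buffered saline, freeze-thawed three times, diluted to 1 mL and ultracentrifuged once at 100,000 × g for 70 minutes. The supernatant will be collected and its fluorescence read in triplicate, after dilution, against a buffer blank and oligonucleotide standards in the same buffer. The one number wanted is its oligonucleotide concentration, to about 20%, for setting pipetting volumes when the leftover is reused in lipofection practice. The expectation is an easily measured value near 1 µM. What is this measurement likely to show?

The plate reader will count fluorescein left in the supernatant, and 1 nmol in 1 mL puts the ceiling at 1 µM. So what could take away a fifth of that, or make the fluorescence misreport it?

The vesicles are the obvious candidate. If the 15 µg is protein, they might enclose something like 0.05 µL. Even ten times that, fully equilibrated by freeze-thawing, would capture only 2.5% of a 20 µL mixture. Could their surfaces bind more? You have about 6.5 µg of DNA, so they would need to hold 1.3 µg, or roughly a thousand strands each if there are 10¹¹ particles. That is a lot to ask of negatively charged membranes and a polyanion with no lipid anchor or condensing agent.

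What about spinning down the free oligonucleotide? At around 1.5 S, it moves about 0.6 mm in that run, against a liquid column of a centimetre or more, so that costs a few percent at most. Tube walls holding a few picomoles per square centimetre would barely dent 1,000 pmol either.

Then there is brightness. Fluorescein responds to pH and neighbouring bases, but oligonucleotide standards in the same buffer cover that. Self-quenching and inner filtering are negligible after dilution, as is scatter from the few vesicles left behind. Degraded DNA would still fluoresce, so the reading cannot certify intact strands, but brief, mostly cold handling without added magnesium gives nucleases little opportunity, and you only need pipetting volumes for practice.

None of these comes near your 20% tolerance. I expect an easily measured concentration of about 0.9 to 1 µM after correcting for dilution, so go ahead as planned.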